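A fermentation scientist would assume that acidified, clarified broth gives an honest peptide titer. Yet I read that with leaky E. coli in stirred reactors, chromatography can miss almost everything, probably because the peptide sits inside acid-resistant vesicles. A gel of detergent-treated supernatant reveals it.

Similarly, rat brain vessels thickly wrapped by astrocytes often barely stain for collagen IV, possibly because antibody can't get in. Outlining vessels with a perfused label should recover those stretches. In both, something present looks absent, apparently for want of a way through.

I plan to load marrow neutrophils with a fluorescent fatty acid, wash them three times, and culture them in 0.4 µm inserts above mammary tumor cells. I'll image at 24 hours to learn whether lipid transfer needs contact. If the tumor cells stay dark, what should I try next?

My signal must also cross an obstacle, and whatever can't cross goes uncounted. The insert is my astrocyte sheath: it admits albumin and exosomes but may stop large vesicles or droplets. I could wrongly decide that contact is required. Unlike those obstacles, though, mine can simply be left out.

Inserts can miss transfer that conditioned medium reveals, so I'll run both from the start. I'll collect 24-hour donor medium, remove cells at 300 × g for five minutes, keep any floating lipid, and apply it fresh and unfiltered. If only that route works, contact is unnecessary, and large carriers become my leading suspects.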